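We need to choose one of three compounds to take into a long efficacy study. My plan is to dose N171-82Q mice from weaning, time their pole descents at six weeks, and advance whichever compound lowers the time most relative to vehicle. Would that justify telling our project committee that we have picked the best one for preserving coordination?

Most people would start by ranking descent times, but that could select the wrong compound. Young N171-82Q mice can descend faster than healthy mice despite rotarod deficits, so a real rescue might lengthen their times.

Findings differ across labs, so first compare vehicle-treated mutants with wild-type littermates on your pole at six weeks, using two-sided tests. In every arm, score slides, slips, falls and pauses from coded videos, and measure rotarod latency. Advance the compound that brings errors and rotarod performance closest to wild-type, crediting speed only when those measures agree.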